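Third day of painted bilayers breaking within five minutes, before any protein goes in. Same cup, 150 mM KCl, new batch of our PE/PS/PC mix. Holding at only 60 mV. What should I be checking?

The new lipid batch is my first suspect, since 60 mV should be no trouble for a healthy bilayer. PE and PS can arrive or become oxidized or hydrolyzed, and a batch made up too dilute or with chloroform left in it will also give fragile membranes.

The quickest test is to paint the old batch, or DPhPC, in the same cup with the same decane and buffer. If that holds for 20 to 30 minutes, remake your mix from unopened stocks. Check the concentrations, dry under nitrogen, give it at least an hour under vacuum, and dissolve at about 20 mg/mL in decane that day. If it still fails, swap one lipid at a time, starting with the PS, and ask the supplier to replace the offending lot.

If the control breaks too, suspect contamination. Use fresh decane, fresh filtered buffer and a new painting tool, and rinse the cup thoroughly with water and ethanol, since traces of detergent are enough. Prime the dry aperture with lipid and let it dry before filling. If that doesn't help, inspect the rim under a microscope and try another cup.

Let stocks reach room temperature before opening them, because condensation speeds hydrolysis, and store them under argon in glass at −20 °C.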